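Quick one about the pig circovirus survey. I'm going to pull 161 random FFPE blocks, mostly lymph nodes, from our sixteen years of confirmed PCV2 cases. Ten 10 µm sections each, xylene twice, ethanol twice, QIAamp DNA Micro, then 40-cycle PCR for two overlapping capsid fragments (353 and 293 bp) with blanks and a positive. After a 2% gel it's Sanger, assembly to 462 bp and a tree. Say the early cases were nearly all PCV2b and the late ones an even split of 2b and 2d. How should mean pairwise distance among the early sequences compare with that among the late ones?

I'll put rough sizes on the signal first. Capsid sequences within PCV2b or PCV2d typically differ by about 1%, while the two genotypes differ by around 5–7%, depending on the stretch. Nearly all early pairs will be within one genotype. With an even split, about half the late pairs will cross genotypes, so their mean is roughly half of 1% plus half of 6%, or 3.5%.

Could storage damage erase that gap? Older blocks will have fewer intact 353-base templates, so more may fail. But diseased lymph nodes often carry millions of viral genomes per milligram or more, and even one amplifiable copy in a thousand leaves plenty. Losing blocks also reduces precision without systematically shifting mean pairwise distance, since fragmentation has no reason to favour either genotype.

Formalin-related base changes could inflate early diversity. To close a gap of 2.5 percentage points, though, I'd need about twelve extra differences per pair, or six false calls in every early sequence. Direct Sanger sequencing reads the consensus of many templates, so scattered lesions mostly disappear. A very weak sample might contribute an error or two, well short of that, and the overlapping amplicons provide a partial check.

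Does anything saturate? Ten sections of roughly 1–2 cm² amount to 10–20 mg of DNA-rich tissue, at or above what the Micro kit is meant for. That could cost yield or call for diluting the template, and I'd use fewer sections from large blocks, but it won't select between genotypes.

I expect the early sequences to have a clearly lower mean pairwise distance: roughly 1%, or five differences across 462 bp, against 3–4%, or about fourteen to eighteen, in the late set. That roughly threefold rise mainly reflects the two genotypes circulating together.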